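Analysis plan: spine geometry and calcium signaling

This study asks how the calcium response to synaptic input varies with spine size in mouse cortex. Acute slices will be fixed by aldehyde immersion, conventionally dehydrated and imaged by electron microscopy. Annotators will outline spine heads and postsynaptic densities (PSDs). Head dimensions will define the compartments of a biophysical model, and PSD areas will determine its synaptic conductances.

Heads and PSDs will be calibrated independently, because this preparation can shrink heads without altering PSDs. Unadjusted geometry could raise predicted concentration changes by about 80%, whereas uniform enlargement could raise conductances by about half.

Reference tissue from each animal will be high-pressure frozen within minutes of dissection and freeze-substituted, with layer, resin and orientation matched. Annotators will measure head area and curved PSD length in approximately 300 random profiles per condition, each showing a PSD, an adjoining vesicle-filled bouton and no mitochondria.

We will select the fixed-area multiplier k that minimizes χ² between distributions and, assuming isotropy, scale head lengths by √k. PSD lengths will be compared separately. Until then, working multipliers will be 1.22 for head diameter, 1.49 for head area, 1.81 for head volume and 1 for PSDs. Necks will not receive the head factor.

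Because the effect is inconsistent across laboratories, we will verify full-range overlap after rescaling, compare animals and report model predictions both before and after adjustment.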